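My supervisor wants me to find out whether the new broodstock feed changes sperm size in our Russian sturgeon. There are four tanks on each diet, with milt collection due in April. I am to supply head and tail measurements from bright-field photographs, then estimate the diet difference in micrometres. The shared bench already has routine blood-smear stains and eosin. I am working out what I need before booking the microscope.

The comparison will use tanks as replicates, but first I need dimensions I can believe. Diff-Quik would be convenient, yet in this species it enlarges heads even once they are fixed. Eosin alone enlarges them as well. Cutting the exposure leaves too little contrast to trace the whole cell. Treating both diets identically would still give oversized heads, and I cannot assume that a poorly understood distortion cancels on subtraction.

So I will order Spermac, which shows tails while keeping dimensions near electron microscopy values. My smears will get 5 minutes in its fixative, 15 minutes of air-drying at 37 °C, and 1 minute apiece in A, B and C, each followed by tap water. Once they are dry, I will image about 30 cells per male at 1000×, counting acrosome as head and midpiece as tail, and logging acrosome-reacted cells apart.

Validation is sparse, so I will try a few control slides first. I want narrow heads near 8 µm long and tails traceable for roughly 50 µm before I commit the feeding samples.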